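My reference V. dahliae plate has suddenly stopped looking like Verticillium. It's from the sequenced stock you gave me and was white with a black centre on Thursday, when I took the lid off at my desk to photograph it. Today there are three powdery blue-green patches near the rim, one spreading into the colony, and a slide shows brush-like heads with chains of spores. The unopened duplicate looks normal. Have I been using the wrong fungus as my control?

No, your control is almost certainly the right fungus. White growth with a black centre is typical of V. dahliae forming microsclerotia, the stock was sequenced, and your unopened duplicate looks normal. Powdery blue-green patches with brush-like heads and chains of spores are Penicillium, which most likely landed when you lifted the lid on Thursday.

Seal and autoclave that plate without reopening it, since Penicillium spores spread very easily, and wipe your desk and microscope stage with 70% ethanol. With fresh gloves, subculture from the edge of the duplicate onto two or three PDA plates in the cabinet. Keep them at 22 to 25 °C in the dark and expect black centres in one to two weeks. If those turn green too, go back to the stock with a fresh batch of plates.

Anything you took from the plate before Thursday is fine, but redo any subcultures or DNA extractions made since. Next time, photograph through the lid or base, or open the plate in the cabinet.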